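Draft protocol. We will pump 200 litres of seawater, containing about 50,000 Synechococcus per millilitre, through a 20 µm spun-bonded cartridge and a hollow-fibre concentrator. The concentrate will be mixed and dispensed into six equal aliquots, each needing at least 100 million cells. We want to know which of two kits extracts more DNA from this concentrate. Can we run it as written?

Comments. Filtering before measuring raises the possibility that some of the target leaves with the debris. Indeed, such cartridges can cut recovery of 1 µm cells to about 55–65%, probably by catching them within the fibres. That would spoil an estimate of abundance in the sea.

To distort your comparison, though, the loss would have to treat the kits differently. It happens before the split, so both receive the same material. Even half of your ten billion starting cells far exceeds the 600 million required. Go ahead.

1. Filter and concentrate with the existing rig.
2. Mix well and dispense the six aliquots.
3. Assign three at random to each kit.
4. Extract, and compare total DNA per aliquot.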